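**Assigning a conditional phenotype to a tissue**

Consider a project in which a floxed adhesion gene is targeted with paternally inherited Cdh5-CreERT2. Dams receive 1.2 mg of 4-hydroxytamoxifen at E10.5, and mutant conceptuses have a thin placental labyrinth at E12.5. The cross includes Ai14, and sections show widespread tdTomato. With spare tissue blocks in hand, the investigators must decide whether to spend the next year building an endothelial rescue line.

The decision depends on where the gene was lost, and this driver also acts in trophoblast. An endothelial rescue could fail because the defect lies on the maternal side of the barrier. Inheriting Cre from the father offers no protection, as trophoblast belongs to the conceptus.

Begin by sketching the expected pattern. Sinusoidal trophoblast giant cells and syncytiotrophoblast I (SynT-I) carry label beside maternal blood. Syncytiotrophoblast II (SynT-II) forms an unlabeled band. Beyond it, most fetal endothelium and around 70% of hematopoietic progenitors are labeled. Include labeled invasive trophoblast around decidual vessels.

Next, test the sketch in mutants and Cre-positive controls. Image tdTomato confocally alongside MCT1, which identifies SynT-I, and MCT4, which identifies SynT-II. Both are essential, because an absence of overlap with MCT4 is easily mistaken for endothelial specificity. Locate and measure fetal vessels with Endomucin or CD34 on adjacent sections.

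Then calculate, for each population, the proportion of marker-positive cells that also express tdTomato. Use length or area for the syncytia. Accept a c-Kit-positive cell as a progenitor only if it has nuclear RUNX and lies within a fetal vessel, because the giant cells are rich in c-Kit too.

Most importantly, examine deletion of the target itself in trophoblast and endothelium, using a validated antibody or an in situ probe against the floxed region. Ai14 recombines easily, so a red cell may retain the gene. Loss in endothelium with retention in trophoblast strengthens the case for the rescue line. Loss in both leaves the cause open, and the trophoblast contribution should be tested first.

Moving the pulse to E7.5 is no remedy. It reaches few labyrinth endothelial cells while labeling most fetal macrophages, most parietal giant cells and some junctional zone trophoblast.

These expectations are provisional, and the completeness of trophoblast labeling is unknown. Base the decision on staining from the actual cross.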